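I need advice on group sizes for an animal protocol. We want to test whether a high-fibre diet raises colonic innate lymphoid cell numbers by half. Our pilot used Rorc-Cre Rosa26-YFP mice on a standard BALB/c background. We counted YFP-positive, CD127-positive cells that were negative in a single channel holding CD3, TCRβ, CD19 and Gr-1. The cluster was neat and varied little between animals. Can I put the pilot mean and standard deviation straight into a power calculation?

Your mice have T cells, and all that separates them from your ILCs is one shared dump channel with no CD5. αβ T cells are YFP-positive, can express CD127 and greatly outnumber ILCs. Those that turn down CD3 and TCRβ together land in your cluster, however neat and reproducible it looks. They can account for something like 40–80% of such a gate.

Your mean and standard deviation may therefore describe a mixture. If half the gate were T cells unaffected by diet, a 50% rise in ILCs would appear as only 25%. A diet that changed T cells alone could also mimic an ILC response.

I would run a new pilot.

1. Stain for CD3, TCRβ and CD5, reserving a channel for CD5. It remains bright on activated T cells with little surface receptor.
2. Work down to live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, YFP-positive cells.
3. Display CD5 and retain the negatives, locating the threshold with a fluorescence-minus-one sample and the T cells from that colon.
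4. Determine the CD5-positive fraction, f, in every mouse, and multiply its apparent count by (1 − f). Do not patch the old pilot with a borrowed value. The range I gave is thinly supported and depends on tissue and panel.
5. Sort both fractions once for Trac and Trdc quantitative PCR, alongside αβ T cells, γδ T cells and non-T cells. High expression points to T cells, although it cannot prove rearrangement. Retained cells should look like ILCs from RAG-deficient reporters, where the CD5-positive fraction should be absent.
6. Calculate group sizes from the corrected counts' mean and standard deviation.
7. Use this panel for both diets and present the CD5 plots. Add RORγt staining if your endpoint is current ILC3s.

If you cite the original pilot, identify its cells by their markers and say that many may be T cells.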